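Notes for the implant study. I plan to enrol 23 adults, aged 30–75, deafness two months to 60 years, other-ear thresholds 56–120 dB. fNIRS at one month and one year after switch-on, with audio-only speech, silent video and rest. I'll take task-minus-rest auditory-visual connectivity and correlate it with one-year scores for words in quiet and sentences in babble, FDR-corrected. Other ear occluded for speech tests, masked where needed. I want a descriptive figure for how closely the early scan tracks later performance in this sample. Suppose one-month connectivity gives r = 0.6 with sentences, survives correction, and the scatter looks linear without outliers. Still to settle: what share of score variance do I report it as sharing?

For a linear relationship, we get shared variance by squaring Pearson's r, so 0.6 gives 0.36. The scatter gives us no reason to distrust that summary.

Could age, duration of deafness or residual hearing drive both connectivity and scores? With ranges this wide they could contribute, although occlusion and masking limit direct help from the other ear. That would matter if we claimed causation or predictive value beyond the clinical history. It doesn't change how much variance the two measures share in these participants.

We also have only 23 people and are highlighting a correlation that survived testing among several, so it may overstate the population value. A rough 95% interval for r is 0.25 to 0.81, or about 6 to 66% of variance. That limits generalization, but our question is about this sample.

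We can report that one-month task-minus-rest connectivity shared about 36% of the variance in one-year sentence-in-babble scores in this sample (r = 0.6, n = 23), giving the interval and corrected p value alongside it.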